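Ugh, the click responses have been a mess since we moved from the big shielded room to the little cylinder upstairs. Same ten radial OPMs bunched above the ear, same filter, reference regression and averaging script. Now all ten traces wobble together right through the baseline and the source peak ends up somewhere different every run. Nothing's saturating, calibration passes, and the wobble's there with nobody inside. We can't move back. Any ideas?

Most likely the cylinder lets in a shared field that your references no longer track, because fields vary more steeply in small shields. Drop bad channels and add first-order homogeneous field correction after the regression, applying the same projection to your forward model and whitening at rank seven for ten channels.

Sensor peaks may halve, but the wobble can shrink much more. Keep the correction if the M100 improves against baseline noise and localises near auditory cortex across runs. It can hurt if nearly parallel sensors see only one lobe of the response. If so, try projecting out one or two principal components of an empty recording instead.

Also mount the references rigidly near the array, covering all three directions, and refit the weights.

Look at the empty spectrum too. Peaks that grow when you tap the cylinder suggest vibration, so add damping and secure the cables. For slow drift, close the end caps, move the array deeper and degauss if you can.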